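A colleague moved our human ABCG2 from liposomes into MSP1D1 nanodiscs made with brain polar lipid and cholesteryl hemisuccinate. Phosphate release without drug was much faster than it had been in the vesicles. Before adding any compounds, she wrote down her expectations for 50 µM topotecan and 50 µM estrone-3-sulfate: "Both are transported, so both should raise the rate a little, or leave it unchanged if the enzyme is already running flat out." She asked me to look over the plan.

Change the prediction to topotecan below the drug-free rate and estrone-3-sulfate above it. Both stimulate ABCG2 in liposomes, but an expectation should come from the same compound in the same membrane system.

The plan overlooks that a loaded transporter has its own pace. Approximately, v = (1 − f) × v_empty + f × v_loaded, where f is the fraction cycling with drug bound. In these discs, the empty cycle outruns the topotecan cycle, probably because the bulky drug slows closure of the nucleotide-binding domains. The smaller estrone-3-sulfate still accelerates turnover, so the enzyme is not running flat out.

She should assay both substrates beside vehicle and the inhibitor Ko143 on one preparation, then titrate them. A decrease with topotecan would be no reason to discard the discs or relabel the drug a pure inhibitor.

The evidence for this reversal is narrow, and sterol differences may contribute. She can check it with an independent batch of discs and a parallel liposome assay, comparing absolute rates as well as fold changes.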